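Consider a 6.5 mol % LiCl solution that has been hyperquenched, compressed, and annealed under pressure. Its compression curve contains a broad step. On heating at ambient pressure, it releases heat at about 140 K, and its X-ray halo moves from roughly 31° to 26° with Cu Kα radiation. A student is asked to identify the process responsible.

Relaxation is likelier at this composition, because a salty glass shedding its densification can imitate water's polyamorphic transition. To decide, scan just past the exotherm without crystallizing, anneal near 128 K for 30 minutes, cool, and rescan. A separate first-scan glass transition near 120 K supports polyamorphism. One large transition near 140 K in both scans, matching concentrated LiCl, indicates relaxation. The rescan alone cannot distinguish them. Cross-check with diffraction every 2 K, looking for coexisting halos or smooth drift. Reported concentration limits differ, so test neighboring compositions too.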